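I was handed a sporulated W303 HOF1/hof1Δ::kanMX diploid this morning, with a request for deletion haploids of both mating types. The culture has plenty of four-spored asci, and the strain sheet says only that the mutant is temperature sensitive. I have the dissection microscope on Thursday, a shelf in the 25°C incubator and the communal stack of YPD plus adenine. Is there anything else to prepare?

The pairing of hof1Δ with W303 rules out those communal plates. These spores die on YPD at 25°C, even with adenine, whereas most grow on synthetic glucose medium. I'll pour nonselective plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. I'll dissect straight onto them and allow roughly four to seven days at 25°C. Rich medium harms established mutants too, so patches, marker tests and freezer cultures will all stay on synthetic medium.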